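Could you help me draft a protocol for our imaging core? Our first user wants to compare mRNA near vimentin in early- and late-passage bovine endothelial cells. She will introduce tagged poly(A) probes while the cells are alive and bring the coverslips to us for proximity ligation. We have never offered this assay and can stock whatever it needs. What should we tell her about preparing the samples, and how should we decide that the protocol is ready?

Most people would reach for paraformaldehyde and Triton, then sign off once the filaments look crisp. Yet in A549 cells, 1% paraformaldehyde with Triton yields less ligation signal than methanol with acetone, despite similar vimentin staining and probe volume. Switching the paraformaldehyde to BRB80 buffer leaves that gap in place. Expect this to carry over to her cells, and let a pilot show you whether the signal is adequate.

Ask her to rest the cells in growth medium for 15 minutes after delivery, then apply cold methanol for 10 minutes and cold acetone for 2. Try both primary antibodies at 1:1000, and score puncta per probe volume through whole cells. Include untagged probes and a 4-hour treatment with 6 mM acrylamide to depolymerize vimentin.

Tell her the scores are comparative. The aldehyde may perturb or conceal contacts, or the solvents may ease reagent entry or settle RNA onto filaments, with no clear front-runner among these. Specify methanol and acetone for both passages, and release the protocol when the pilot gives clear puncta and nearly empty controls.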